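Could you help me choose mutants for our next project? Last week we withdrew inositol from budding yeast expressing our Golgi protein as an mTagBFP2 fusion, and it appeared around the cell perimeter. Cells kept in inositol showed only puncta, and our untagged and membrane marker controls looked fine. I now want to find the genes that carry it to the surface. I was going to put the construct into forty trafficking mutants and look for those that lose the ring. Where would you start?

Start by confirming the movement. Many mTagBFP2 fusions show sporadic, artifactual plasma membrane signal that passes both your controls, so a mutant could lose its ring by chance and look like a hit.

Make an otherwise identical GFP fusion. Compare the two side by side, with and without inositol, on at least three separate days, recording each day's fraction of ringed cells. If withdrawal reliably produces GFP rings too, screen with that version. If the rings occur only with mTagBFP2, they are probably a tag artifact and cannot justify the screen.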